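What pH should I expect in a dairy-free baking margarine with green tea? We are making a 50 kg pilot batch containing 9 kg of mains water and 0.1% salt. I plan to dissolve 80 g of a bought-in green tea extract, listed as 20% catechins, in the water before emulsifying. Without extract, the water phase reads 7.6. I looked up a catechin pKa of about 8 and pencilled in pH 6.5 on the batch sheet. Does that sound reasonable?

Best answer: I would pencil in about 4.3. You have roughly 9 g of powder per litre of water, and your estimate leaves out about 7 g of it. Such a low active content suggests a formulated blend, and suppliers have reason to include acid because catechins last longest around pH 4 or lower. A small proportion of food acid can overwhelm mains-water bicarbonate. Your salt will hardly matter.

My number comes from limited evidence on one product, with acid addition suspected but unproven. Another brand or very alkaline water could give a much smaller drop. Ask for the acidulants, carriers and solution pH, and above all, stir 0.89 g into 100 mL of your water and measure it.

If your supply varies, repeat in distilled water and titrate up to pH 4.5. A base demand above your water's alkalinity, both in meq/L, predicts a pH below 4.5. Otherwise, expect higher.

After production, separate samples with and without extract at 80 °C, cool the water layers to room temperature and compare their readings.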